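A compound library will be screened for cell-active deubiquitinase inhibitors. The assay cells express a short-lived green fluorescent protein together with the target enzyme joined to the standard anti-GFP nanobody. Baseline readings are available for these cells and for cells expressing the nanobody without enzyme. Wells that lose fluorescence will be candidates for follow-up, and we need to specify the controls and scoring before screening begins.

Before screening, we will weaken the vhhGFP4 nanobody with the single substitution R35Q. Tight attachment lets even an inactive enzyme stabilize the reporter, well above nanobody alone, so the original design could miss potent inhibitors. At matched expression, the modified active fusion must be much brighter than both its catalytically dead counterpart and untethered enzyme, and a validated inhibitor must dim it. If the dead fusion stays bright, we will try E103Q instead. Using fluorescence from the accepted design, we will score percent inhibition as 100 × (untreated − treated)/(untreated − dead fusion).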